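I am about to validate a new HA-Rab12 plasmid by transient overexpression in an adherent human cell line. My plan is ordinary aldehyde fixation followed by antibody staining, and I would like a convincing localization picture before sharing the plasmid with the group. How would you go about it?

Most people would fix straight away, then move the tag if the staining looked cytosolic. In HeLa cells, however, Rab12 looks diffuse with HA at either end, probably because free protein conceals a Golgi-bound fraction. Washing out the cytosol first produces a Golgi pattern there. Put your live cells on ice with 40 µg/mL digitonin for 5 minutes, wash, and then fix. Results vary from lab to lab, so co-stain a Golgi marker and process a directly fixed partner coverslip. Inspect that pair before you reclone anything.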